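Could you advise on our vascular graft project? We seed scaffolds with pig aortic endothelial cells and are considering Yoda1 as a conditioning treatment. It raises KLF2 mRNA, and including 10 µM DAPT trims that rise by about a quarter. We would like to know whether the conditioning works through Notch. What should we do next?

The usual approach credits Notch with whatever DAPT removes, but DAPT can also reduce Yoda1-evoked calcium entry by roughly a third, which could explain your result. Evidence for this is limited, so check your pig cells. Record fura-2 responses with your exact doses and timing, and compare background-corrected areas with and without inhibitor. Then repeat both the calcium and KLF2 measurements with 5 µM GI254023X, an ADAM10 inhibitor expected to stop Notch1 cleavage while sparing entry. The pathway gains support if KLF2 induction falls while calcium is preserved.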